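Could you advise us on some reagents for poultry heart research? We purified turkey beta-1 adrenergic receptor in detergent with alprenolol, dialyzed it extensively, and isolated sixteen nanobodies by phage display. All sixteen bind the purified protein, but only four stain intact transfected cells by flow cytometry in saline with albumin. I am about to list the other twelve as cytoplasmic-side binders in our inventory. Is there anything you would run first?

I would restain all sixteen with ligands. Even after dialysis, selection can yield extracellular binders that recognize cells only with a specific drug bound, frequently the purification drug. Give each clone five conditions: vehicle, alprenolol, isoproterenol, and two structurally different antagonists. Preincubate at a saturating concentration, initially 10 µM, and maintain saturation through washing and acquisition. Compare against identically treated untransfected cells. If tubes are scarce, keep vehicle and alprenolol, since even a close analog may fail. List persistent negatives as unassigned until you have stained permeabilized cells.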